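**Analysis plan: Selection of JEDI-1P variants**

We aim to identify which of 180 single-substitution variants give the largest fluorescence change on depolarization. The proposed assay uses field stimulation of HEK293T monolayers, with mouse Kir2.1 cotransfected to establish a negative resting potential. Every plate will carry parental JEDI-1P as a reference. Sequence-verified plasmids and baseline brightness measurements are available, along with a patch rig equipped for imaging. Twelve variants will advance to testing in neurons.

**1. Channel selection.** We will replace Kir2.1 before ranking anything. It reduces the JEDI-1P response by roughly a quarter and moves the midpoint positive, even at controlled voltage. Single substitutions can change a sensor's susceptibility, so scores would mix performance with resistance to the channel. Parental references cannot cancel a variant-specific loss, and neuronal testing cannot recover rejected candidates.

Kir2.2 will be tried first, followed by Kir1.1 or TASK3. Support for these substitutes concerns interference in overexpressing cells only. We will therefore set the DNA dose by measuring resting potential and verify compatibility with our backbone.

**2. Voltage curves.** The parent and six variants will be clamped from −120 to +80 mV, each alone and with the candidate channel. Fluorescence will be normalized to −120 mV. Each cell will be fitted with F(V) = Fmax − A/(1 + exp(−(V − Vh)/k)), giving amplitude A, midpoint Vh and slope factor k. Nearly flat records will contribute response sizes but no fitted parameters.

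**3. Acceptance.** We define ΔF = F(−120) − F(+80) and loss = 1 − ΔF(with channel)/ΔF(alone). A channel qualifies if rankings are preserved and both losses and midpoint shifts are small relative to the improvements sought.

**4. Expression dependence.** Single-cell ΔF will be plotted against current density at −120 mV. Greater dispersion and a downward trend will prompt a nonconducting control, such as V302M for Kir2.1. Continued suppression would indicate interference that series-resistance correction cannot remove.

**5. Contingency.** Should Kir2.1 prove indispensable, we will test the equivalent of the S1 substitution A79W, which protects rEstus-NI and rEstus2s. Protection, voltage dependence and kinetics will need confirming in JEDI-1P. Calibrations, including excitation ratios, will match the assay's Kir2.1 expression.

**6. Final ranking.** Once the system qualifies, all variants will be ranked by fractional fluorescence change relative to the same-plate parent.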